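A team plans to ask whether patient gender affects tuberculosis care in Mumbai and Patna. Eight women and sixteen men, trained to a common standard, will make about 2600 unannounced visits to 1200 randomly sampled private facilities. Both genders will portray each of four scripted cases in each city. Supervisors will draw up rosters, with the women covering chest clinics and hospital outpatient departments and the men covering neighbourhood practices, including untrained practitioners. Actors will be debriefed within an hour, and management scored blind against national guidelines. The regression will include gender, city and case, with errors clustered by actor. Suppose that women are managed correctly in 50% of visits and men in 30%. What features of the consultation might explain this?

Before looking inside the consultation, we need to ask whether women and men consulted comparable providers. Here they did not. The rosters send women to chest clinics and hospital outpatient departments, where staff are qualified, see tuberculosis often and have x-ray and sputum testing close at hand. Men go to neighbourhood practices, some run by people without medical training.

That difference would favour the women, and it could easily be as large as 20 percentage points. If hospitals and chest clinics managed 50% of all patients correctly and neighbourhood practices 30%, the team would obtain exactly this result with no gender effect at all.

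Random sampling of facilities does not help, because it does not determine which actor visits which facility. Adjusting for city and case leaves provider type untouched, and clustering changes only the standard errors. Adding facility type to the regression would not rescue it either, since no type is visited by both genders.

The rosters should be changed before fieldwork. Actors should be randomly assigned within city, case and provider type, ideally with a woman and a man presenting the same case at each facility, suitably spaced in time.

As planned, the gap cannot be attributed to any gender-related feature of the consultation, such as history taking or how seriously symptoms are treated. It may simply reflect who was consulted, and the effect of gender remains unknown.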